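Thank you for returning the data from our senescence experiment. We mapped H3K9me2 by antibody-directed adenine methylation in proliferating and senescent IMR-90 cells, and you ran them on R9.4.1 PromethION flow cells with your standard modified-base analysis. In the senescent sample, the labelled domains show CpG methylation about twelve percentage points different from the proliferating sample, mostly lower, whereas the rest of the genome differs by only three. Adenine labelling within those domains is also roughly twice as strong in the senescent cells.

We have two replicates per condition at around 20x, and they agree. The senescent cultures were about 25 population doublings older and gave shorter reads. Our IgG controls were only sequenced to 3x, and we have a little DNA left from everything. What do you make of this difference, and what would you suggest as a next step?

The loss is biologically plausible, but I wouldn't trust its size yet, because our CpG calls may be affected by your adenine labelling. On R9.4.1, m6A near a CpG changes the same stretch of current and can bias the call in either direction, particularly with Megalodon's all-context model. Your difference is largest exactly where labelling doubles, and both replicates would share that bias.

On the other hand, H3K9me2 domains overlap late-replicating, partially methylated regions, which are known to lose methylation as IMR-90 cells divide. Another 25 doublings could produce a real loss, so you may have both effects.

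I would suggest the following:

1. Let us check which caller we used and, if it was that model, recall CpGs from the raw signal with Nanopolish or nanoHiMe, which tolerate m6A much better. We can then compare conditions at matched local m6A density and at CpGs with no adenine within about five bases on the sequenced strand. A difference that persists is probably real. Some shrinkage after that filtering would be ambiguous, because genuine division-related loss also favours CpGs flanked by A or T. We should match read lengths too, although they are a less likely cause.
2. Use the IgG controls, pooling CpGs across all the domains. Although 3x is too shallow for individual sites, it is ample for this average, and these samples carry much less m6A. A similar twelve-point gap would strongly support real loss, whereas about three would point to labelling.
3. Confirm with EM-seq on the remaining DNA from all four targeted samples, since its readout doesn't depend on the nanopore signal. About 10 to 50 ng each and 2 to 5x coverage should suffice for domain averages, with unmethylated lambda and methylated pUC19 as conversion controls. If DNA is very scarce, use bisulfite amplicons from several domains and outside regions.

I would do the first two before spending any DNA, and use the EM-seq figure for publication. Even if the loss holds, attributing it to senescence rather than accumulated divisions would need late-passage cells that are still proliferating, or early-passage cells with induced senescence.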